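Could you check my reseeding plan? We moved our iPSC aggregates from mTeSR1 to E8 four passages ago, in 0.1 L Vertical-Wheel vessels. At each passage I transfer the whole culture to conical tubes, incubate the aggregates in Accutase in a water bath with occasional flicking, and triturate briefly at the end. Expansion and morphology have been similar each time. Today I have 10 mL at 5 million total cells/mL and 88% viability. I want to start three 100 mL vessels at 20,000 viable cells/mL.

You can seed from the count you have. A medium change calls for extra suspicion when aggregates are broken up by fast stirring in a small volume of enzyme, because many cells can then lyse unseen while the survivors give a good viability. Your aggregates are digested in tubes with only flicking, so that stirred step is absent. A separate gently dissociated reference sample would just repeat your harvest on a smaller scale.

Your viable concentration is 5 million × 0.88, or 4.4 million cells/mL, giving 44 million viable cells altogether. Each new vessel needs 100 mL × 20,000 cells/mL, or 2 million. That comes to about 455 µL of suspension per vessel and 1.36 mL for all three.

Prepare warm medium with your usual ROCK inhibitor. Mix the suspension gently before each withdrawal, inoculate promptly, and bring each vessel to 100 mL. Start your normal agitation, log today's fold expansion with the earlier passages, and look at aggregate formation tomorrow as you ordinarily would.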